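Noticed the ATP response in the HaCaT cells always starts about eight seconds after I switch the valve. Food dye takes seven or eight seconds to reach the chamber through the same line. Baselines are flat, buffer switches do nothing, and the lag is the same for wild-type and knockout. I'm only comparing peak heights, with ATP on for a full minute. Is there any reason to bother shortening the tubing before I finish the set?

No, finish the set with the tubing as it is. The dye accounts for essentially the whole lag, so you're seeing transit time through the line. It's the same for both genotypes, and a minute of ATP leaves plenty of time to reach the peak. Shortening the line now could sharpen the ATP's arrival and make the remaining peaks harder to compare with the earlier ones.

Keep the flow rate and chamber volume consistent, including the reservoir level if it's gravity fed. Shift your peak window by eight seconds, remembering that washout is delayed too, and note the delay in your methods.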